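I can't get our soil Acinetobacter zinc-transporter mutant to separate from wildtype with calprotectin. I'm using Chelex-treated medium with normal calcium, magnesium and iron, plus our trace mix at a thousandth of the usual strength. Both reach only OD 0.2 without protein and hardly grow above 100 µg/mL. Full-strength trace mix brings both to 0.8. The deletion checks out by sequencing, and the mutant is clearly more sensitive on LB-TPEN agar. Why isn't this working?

Both strains are probably short of manganese. Wildtype reaches only a quarter of its normal yield before the calprotectin goes in, and the protein binds manganese as well as zinc. An intact zinc transporter cannot relieve that, so add excess manganese to make zinc the only limiting metal. This may not work in every strain or medium, so check it with the controls below. The TPEN result suggests the mutant itself is fine.

1. Grow both strains without protein, replacing the trace mix with 25 µM MnCl₂ and no added zinc, to check that this restores growth and is tolerated. Alongside, add back each trace component singly at full strength, the complete mix and a mix lacking only zinc. This takes one plate and an overnight run.

2. If another component is also limiting, use the zinc-free mix at full strength, with manganese brought to 25 µM.

3. Add zinc only if a strain still cannot grow without protein. Try 0, 0.03, 0.1, 0.3, 1, 3 and 10 µM zinc sulfate and choose the lowest level that gives usable growth. The strains may already separate here.

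4. Retitrate calprotectin in the manganese-supplemented medium, using twofold steps from about 12.5 to 400 µg/mL and a matched buffer control. The top dose binds about 17 µM manganese, so 25 µM stays in excess. Add closer steps where wildtype begins to slow.

5. Run parallel series with neither metal, 25 µM zinc alone, and both. The mutant should fall behind with manganese alone and recover with zinc. Zinc rescue by itself is weak evidence, because excess zinc also fills calprotectin's manganese site.

Preculture both strains in the new medium, wash them and start at about OD 0.01, since stored zinc can hide an uptake defect. Record whole curves, because a difference in lag or rate can vanish by the endpoint, and normalize to the same strain and medium without protein.

If they still overlap, try about 60% LB with 40% calprotectin buffer and 1 to 2 mM final calcium, keeping the extra manganese, alongside a liquid TPEN titration. Separation with TPEN alone would suggest that calprotectin is limiting both strains through another metal such as iron, which you can test by adding it back.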